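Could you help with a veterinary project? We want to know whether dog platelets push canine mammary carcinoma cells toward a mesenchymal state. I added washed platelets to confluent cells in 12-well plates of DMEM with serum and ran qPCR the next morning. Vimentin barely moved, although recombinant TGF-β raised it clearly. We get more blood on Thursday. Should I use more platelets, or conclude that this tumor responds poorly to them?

Test the medium's calcium before doing either. DMEM has about 1.8 mM, which probably allows washed platelets to activate before they meet the cells, so adding them directly can understate the response. Chelating most of it with EGTA can help, but the useful range is narrow. Start near 2 mM, and expect that going above about 3 mM may erase induction. Support for this is limited to one cell line and the mechanism is inferred, so establish the dose for your dog cells as follows.

1. Keep washed platelets at room temperature at 2–4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA.
2. Give each confluent well 440 µL of fresh medium.
3. Assign wells to 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. At each dose, include buffer, platelets and 20 ng/mL TGF-β as separate treatments.
4. Add EGTA immediately before the platelets. Stock volume is target concentration times final volume divided by stock concentration. For 2 mM in 480 µL, use 9.6 µL of 100 mM stock.
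5. Add platelets to about 2 × 10⁷/mL.
6. After 18–20 hours, rinse them off and extract RNA. For protein, add two volumes of fresh medium at 24 hours and lyse on day three.
7. Select the dose with the greatest platelet induction that leaves baseline vimentin, the TGF-β response and attachment unchanged. Compare it with platelets at zero EGTA to see what chelation contributes.

To test dependence on TGF-β signaling, pretreat cells for 30 minutes with 5 µM SB431542. Before labeling the tumor a poor responder, check whether its vimentin is already high, and do not insist that E-cadherin fall.

Leave extra platelets, serum removal and thrombin until afterward, especially as thrombin bypasses activation by the tumor. Titrate again if you change media, and remember that EGTA can confound aggregation or junction assays.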